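Anyone selecting self-cleaving DNA would assume that a strand running at the cut product's position has been cut. From my reading, it needn't be. Leftover salt lets some intact strands fold tightly and run there, so enriching that band can enrich the wrong molecules. My general note is that working to strengthen a band rewards everything capable of landing in it.

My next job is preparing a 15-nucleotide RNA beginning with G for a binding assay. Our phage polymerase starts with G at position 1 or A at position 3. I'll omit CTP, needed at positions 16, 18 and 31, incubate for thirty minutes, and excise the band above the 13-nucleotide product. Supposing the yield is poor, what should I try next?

My instinct is to incubate longer with more nucleotide, but I'd be judging success by band strength too. My equivalent of the folded strand is RNA that starts at 3, leaks past 16 and stops at 18. It has 15 nucleotides and the wrong ends. Pushing the reaction could make more of it, and I'd mistake contamination for yield. Heating exposes folded DNA, but would do nothing for a true match in length.

With a leaky stop, that band is only the most upstream RNA I could have. So I'll first test each candidate condition with γ-32P ATP, skipping phosphatase and including inactive enzyme as a control. Label at 15 nucleotides means read-through. If I find it, I'll try purer nucleotides and shorter incubations, which should reduce it, and repeat the end-labeling before scaling up.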